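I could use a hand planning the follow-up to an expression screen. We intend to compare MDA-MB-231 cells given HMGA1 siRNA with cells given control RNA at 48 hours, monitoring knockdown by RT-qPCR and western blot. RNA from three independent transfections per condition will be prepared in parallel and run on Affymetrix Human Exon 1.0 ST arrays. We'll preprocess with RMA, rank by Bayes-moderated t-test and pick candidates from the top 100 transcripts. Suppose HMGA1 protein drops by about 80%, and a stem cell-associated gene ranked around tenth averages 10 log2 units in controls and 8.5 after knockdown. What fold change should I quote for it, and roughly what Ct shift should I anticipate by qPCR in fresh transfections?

RMA values are on a log2 scale, so the drop from 10 to 8.5 is 1.5 log2 units. That is a 2.8-fold decrease, leaving about 35% of the control signal. The 80% loss of HMGA1 protein confirms a good knockdown, and there is no reason to rescale the target's change by it.

Picking a gene from the top of a large ranking tends to favour effects that noise has exaggerated. That would matter if the difference were comparable to its error. For a well-expressed gene, however, a replicate standard deviation of roughly 0.2 log2 units would give a standard error of about 0.16 with three samples per group. Your difference is around nine times that, so selection is unlikely to account for much of it. Arrays processed with RMA also tend to compress fold changes, which pushes the other way. Signals of 8.5 and 10 are normally well above background, so the compression should be moderate, and qPCR may show a somewhat larger decrease.

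With amplification efficiency near 100%, each log2 unit corresponds to one cycle, and less template means a later Ct. A shift of this size is well above typical technical scatter of roughly 0.2 cycles and should be readily detectable in three fresh transfections harvested at 48 hours. Place the primers in exons that contributed to the array signal, and normalize to reference genes that stayed steady on your arrays.

Quote an approximately 2.8-fold decrease by microarray (log2 fold change of −1.5). By qPCR, anticipate a normalized Ct roughly 1.5 to 2 cycles later in the knockdown cells, corresponding to about a three- to fourfold decrease.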